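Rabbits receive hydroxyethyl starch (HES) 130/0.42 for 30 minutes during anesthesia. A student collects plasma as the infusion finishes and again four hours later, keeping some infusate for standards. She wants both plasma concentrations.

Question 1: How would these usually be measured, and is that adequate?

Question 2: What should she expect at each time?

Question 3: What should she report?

Answer 1: Usually, hydrolyzed HES is assayed enzymatically against infusate. This reads low because the enzyme misses substituted glucose, whose share rises in circulation.

Answer 2: Most of that rise occurs during infusion. A total-glucose assay should read roughly 15–30% higher at both times, so neither sample can serve as an agreement control.

Answer 3: She should isolate and hydrolyze the HES, then report o-toluidine results against identically processed infusate. Because the range comes from limited pig evidence, she should run both assays to check it in rabbits.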